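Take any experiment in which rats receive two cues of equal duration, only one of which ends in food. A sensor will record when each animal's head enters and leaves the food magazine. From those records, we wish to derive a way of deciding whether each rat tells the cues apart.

The sensor yields a series of visits, and no single summary preserves that series. For a cue of duration D, the visits give a count N, a percent time T = 100 × total occupancy/D, and a first-entry latency L, set to D when there is no entry.

Equal T does not imply equal N or L. Rats do in fact discriminate in one of these while barely doing so in another. A cue difference near zero in one measure therefore cannot establish failure to learn, and all three need reporting.

To build a supplementary index, first align their directions with R = D − L. Next remove their units with z = (value − mean)/standard deviation, pooling both cues' trials within each rat. Because the informative measure varies by animal, run a principal component analysis for each rat. Its first component is a·zN + b·zT + c·zR, signed to increase with responding.

Those weights maximize variance, so nothing in the derivation guarantees that they isolate learning from response style. We will accordingly compare the cues on N, T and R, treat the component as secondary, and interpret group differences through an independent learning test.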